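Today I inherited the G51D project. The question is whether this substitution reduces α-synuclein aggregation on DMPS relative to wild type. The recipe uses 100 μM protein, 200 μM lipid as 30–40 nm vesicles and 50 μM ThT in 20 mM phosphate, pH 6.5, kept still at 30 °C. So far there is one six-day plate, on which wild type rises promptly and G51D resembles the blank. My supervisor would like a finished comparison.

I need to reserve the reader for 600 h and record no less than 400 h. Six days is only 144 h, which falls inside G51D's possible lag of around 200 h. It can then climb to fifty or more times the wild-type signal. Repeating the short plate could give me a very reproducible conclusion that points the wrong way.

For a run this long I'll use a nonbinding plate, foil and 0.01% sodium azide, with a reading every 20 minutes.

My habit is to let the positive control fill most of the scale, but then G51D could hit the ceiling and seem to level off. I'll lock the gain with wild type's plateau at less than 1% of the range.

I also need wells to sacrifice. After an initial circular dichroism spectrum, I'll collect spectra and electron micrographs at 200, 400 and 600 h. Wild type gets the same treatment, because its fibrils may broaden and acquire β-sheet without getting brighter.

When may I stop? Once 400 h has passed, both proteins must have risen and levelled. I'll check that every well's 12 h medians over the preceding 100 h span below 5% of its whole rise, restarting the count after any fresh increase. That rule hasn't been validated, and the timings are from one lab, so I won't claim completion. Anything unresolved at 600 h gets more time or is reported as still rising or not detected.

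The write-up will give each transition's midpoint and height, with comparisons at 100, 200 and 400 h. Logarithmic plots of single wells will keep small early steps visible.

Before believing or discarding a late jump, I'll look for it in independently purified protein, along with fibrils and increased β-sheet signal near 218 nm. Any statement about yield will need a soluble-protein measurement, since brightness doesn't measure mass.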